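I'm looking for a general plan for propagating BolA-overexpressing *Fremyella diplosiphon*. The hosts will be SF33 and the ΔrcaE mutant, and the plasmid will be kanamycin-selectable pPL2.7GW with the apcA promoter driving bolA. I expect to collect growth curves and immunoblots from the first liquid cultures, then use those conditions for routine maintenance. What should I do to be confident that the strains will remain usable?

A first growth curve could make you approve conditions that later kill the culture. With this plasmid, ΔrcaE can grow on about 20 µg/ml kanamycin and then lyse after a few subcultures. The vector control is a poor guide too. SF33 withstands 50 µg/ml with empty pPL2.7, but less than a tenth as much with the bolA construct.

1. Set the liquid doses from the outset at 3.5 µg/ml for SF33 and 6 µg/ml for ΔrcaE. This is the choice that matters most. Don't round the SF33 figure upward, as it is that strain's limit.

2. Grow empty-vector cultures alongside to provide a reference for expression.

3. Put each untransformed host into medium at its corresponding dose to see whether selection holds.

4. Take the strains through several successive subcultures. Centrifuge a sample each time and examine the supernatant, where blue or pink phycobiliproteins reveal lysis.

5. Run the immunoblot on passaged cells at the final dose, loading equal protein from the overexpression and vector cultures.

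Is this sure to work? For keeping these two hosts growing and overexpressing this construct, yes, the doses are known to work. That doesn't depend on the cause of death, which is unsettled. Heavier selection may maintain more plasmid copies and raise BolA to a lethal level, or the insert, backbone or protein may leave cells less resistant to the drug. Less kanamycin helps under either explanation.

What isn't assured is that so little antibiotic keeps out plasmid-free cells. If the untransformed cultures in step 3 grow, add regular plasmid retention checks, such as PCR on individual colonies recovered without selection. The figures also shouldn't be assumed for other hosts, including UTEX 481.

For your two strains, write 3.5 µg/ml for SF33 and 6 µg/ml for ΔrcaE into the maintenance protocol.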